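A botanist who halves a root nodule and finds it pink naturally assumes that it houses symbiotic bacteria. Yet chickpeas given the hormone cytokinin can form uninfected swellings that also turn pink, through an unidentified pigment. Scoring by colour exaggerates infection in the treated plants.

A neuroscientist similarly trusts NG2 staining to identify precursors of myelin-making cells. Dividing microglia, the brain's immune cells, can stain for it too, and irradiation makes more of them divide. In both cases the treatment brings forward a second population bearing the identifying sign, so the error differs between treatment and control.

Consider a worked case from immunology.

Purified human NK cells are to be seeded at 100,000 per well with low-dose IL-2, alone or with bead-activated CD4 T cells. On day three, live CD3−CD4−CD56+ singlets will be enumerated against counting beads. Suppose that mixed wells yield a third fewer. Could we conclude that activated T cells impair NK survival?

CD3, like pinkness or NG2, is being treated as the property of one population. Co-culture is the treatment that creates another bearer: roughly 6–40% of NK cells can acquire CD3 from activated T cells, and many also stain dimly for CD4. Because this gate uses the markers to exclude, every cell wrongly credited to the T cells is subtracted from the NK count. The whole apparent loss could arise without any extra death.

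Nodules and brain sections can be identified afterwards by further staining. Here the obvious extra stain, CD56, also occurs on some T cells, so identity is best recorded beforehand. Check NK purity, label with 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash before mixing. Harvest with EDTA and count live CFSE-positive singlets in both conditions, confirming CD56 and keeping CD3-positive and CD4-dim events. For each donor, report the fraction that the conventional gate would have discarded.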